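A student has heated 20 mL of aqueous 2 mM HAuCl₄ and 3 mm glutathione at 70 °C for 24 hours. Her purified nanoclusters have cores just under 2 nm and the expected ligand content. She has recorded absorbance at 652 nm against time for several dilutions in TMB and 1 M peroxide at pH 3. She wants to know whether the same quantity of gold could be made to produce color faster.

An initial absorbance slope reflects both how much gold is present and how active that gold is. By Beer's law, absorbance tracks oxidized TMB, so in the linear range, S = S₀ + kC. Here S is the slope, S₀ is the cluster-free slope, and C is the gold concentration. Activity per gold is therefore k = (S − S₀)/C.

Adding more clusters changes only C. To raise k under fixed assay conditions, she must change the clusters, and empirically their growth pH has a large effect. Her mixture was near pH 2. Growth at pH 10 raises k around thirtyfold, although size and ligand content barely change.

Her flask holds 20 mL × 2 mM = 40 µmol of gold. Reaching pH 10 takes about seven NaOH equivalents, or 280 µL of 1 M solution. She should substitute this for an equal volume of water in a fresh mixture, confirm the pH, and then heat.

The assay stays at pH 3 because k falls at neutrality. The mechanism is unproven and the evidence slim, so she should calculate k for both preparations to establish her own gain.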